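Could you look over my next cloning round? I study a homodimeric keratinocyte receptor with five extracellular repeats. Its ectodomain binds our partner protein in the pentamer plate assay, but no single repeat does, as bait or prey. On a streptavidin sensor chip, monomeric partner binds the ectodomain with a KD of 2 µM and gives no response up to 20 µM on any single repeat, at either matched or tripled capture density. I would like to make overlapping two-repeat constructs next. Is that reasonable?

Yes, go ahead. I would hold up the cloning if your negatives came from plates alone, because a piece of a homodimeric receptor can fail there in both orientations and still bind well by surface plasmon resonance. You have already put every repeat on the chip, with a working positive control, enough partner and a denser surface. A miss peculiar to the plate therefore cannot explain your results.

Here is how I would proceed.

1. Check the existing repeats for folding and oligomeric state, for example by circular dichroism and gel filtration with light scattering. A misfolded repeat tells you nothing about the site.
2. Clone repeats 1–2, 2–3, 3–4 and 4–5 with the same tags. Some tandem repeats bind only together.
3. Capture the pairs and the ectodomain in equal molar amounts, alongside a tag-only reference, and inject freshly gel-filtered partner from 0.2 to 20 µM.
4. Look for specific, saturable binding with a KD near 2 µM, and confirm it with an independent preparation.

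If no pair binds, try forced dimers next.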